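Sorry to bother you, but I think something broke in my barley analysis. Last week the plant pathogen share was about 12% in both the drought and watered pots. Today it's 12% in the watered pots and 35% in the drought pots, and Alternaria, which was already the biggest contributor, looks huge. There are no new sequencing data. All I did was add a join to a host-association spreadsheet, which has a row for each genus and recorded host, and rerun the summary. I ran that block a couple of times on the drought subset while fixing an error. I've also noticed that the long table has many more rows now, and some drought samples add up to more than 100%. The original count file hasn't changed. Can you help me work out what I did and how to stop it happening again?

The join almost certainly duplicated your counts, copying each genus once per recorded host. Alternaria has many hosts, so it ballooned, and rerunning the block on the drought subset probably multiplied those rows again. Your original data are safe.

To fix it:

- Restart your session and reload the original counts.
- Collapse the spreadsheet to one row per genus, with hosts in a single field or a yes/no barley column.
- Left join once, before subsetting, and save under a new name so reruns are harmless.
- Make duplicates trigger an error with `relationship = "many-to-one"` in dplyr or `validate="many_to_one"` in pandas.
- Add checks that the join leaves row counts and sample totals unchanged.

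Each sample should then sum to 100%, with both treatments back near 12% pathogens.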